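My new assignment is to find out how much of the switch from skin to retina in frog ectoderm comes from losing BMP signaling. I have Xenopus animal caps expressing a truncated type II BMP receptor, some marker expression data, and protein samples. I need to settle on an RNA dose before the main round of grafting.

Simply maximizing markers would mislead me. This receptor can cut Activin/Nodal signaling while only partly inhibiting BMP, and blocking both encourages retina. I'll titrate downward, measure phospho-Smad2 alongside phospho-Smad1/5/8, and keep the strongest BMP inhibition that leaves Smad2 activity in the control range. Possibly nothing will qualify. Then I'll change reagents or call the treatment dual inhibition. Reports conflict, so my own blots must decide.

Beyond frog caps, I'd try making retina both with and without Activin/Nodal inhibition, since prolonged dual blockade can lower eye-field expression in adherent human embryonic stem cells.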